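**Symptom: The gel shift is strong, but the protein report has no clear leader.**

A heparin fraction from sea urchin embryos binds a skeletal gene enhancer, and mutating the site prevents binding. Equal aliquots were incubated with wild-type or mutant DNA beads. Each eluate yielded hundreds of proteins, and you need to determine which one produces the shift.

**Remedy:** Preclear each aliquot on the opposite beads before capture. Starting with new aliquots, put the supernatant from mutant beads onto fresh wild-type beads, and the supernatant from wild-type beads onto fresh mutant beads. Compare these second eluates. A lone binding step collects abundant sticky proteins and lets some factor into the control, whereas crossing reduces both faults. Experience with this fix is limited, so verify by gel shift that only the wild-type preclear depletes activity and that the factor lasts through both incubations.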